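A hasty reader, seeing that a sphingosine kinase 1 inhibitor works on cultured cells only at high doses, would credit a different enzyme. But serum contains the kinase's lipid product and may be covering for the blocked enzyme. Testing in lipid-depleted serum, then adding the product back, should help decide.

Equally, someone might call zinc irrelevant to sterility in wheat lacking a zinc storage transporter, since supplementing it leaves grain yield at zero. In fact, ordinary compost already delivers a sterilising dose. Both comparisons invite error because the background provides the substance in question.

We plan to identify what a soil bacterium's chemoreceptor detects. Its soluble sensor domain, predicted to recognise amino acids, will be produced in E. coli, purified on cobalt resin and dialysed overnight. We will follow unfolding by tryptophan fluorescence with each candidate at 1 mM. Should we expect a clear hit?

Match the parts:

- Serum and compost correspond to the expression host.
- The lipid and zinc correspond to a host amino acid.
- The misleading baselines correspond to a domain whose pocket may be filled.

Any error would shrink the shift, so the real attractant could be crossed off. Moving to cleaner surroundings is also harder here, because a tightly held molecule moves with the protein.

Solute binding proteins can show nothing with millimolar ligand, against equilibrium expectations, yet gain about 10 °C with it after exhaustive dialysis, probably through loss of retained metabolite. For a sensor domain, this is a suspicion to test. Keep one portion as prepared, and take another through four strongly agitated buffer changes. Screen both at 20–40 µM against an identical panel. If carryover matters, the stripped portion should melt lower alone and shift further with its ligand. Mass spectrometry can check occupancy directly. Cross nothing off until that comparison is done.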